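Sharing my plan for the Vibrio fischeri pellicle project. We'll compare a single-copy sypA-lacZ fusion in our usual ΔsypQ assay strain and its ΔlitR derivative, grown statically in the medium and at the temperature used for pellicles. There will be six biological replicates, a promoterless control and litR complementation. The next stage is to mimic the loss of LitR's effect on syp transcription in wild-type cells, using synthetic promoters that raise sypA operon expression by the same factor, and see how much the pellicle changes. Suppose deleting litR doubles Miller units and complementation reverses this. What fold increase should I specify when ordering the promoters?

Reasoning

The tempting answer is twofold. Six replicates, a promoterless control and complementation would make me believe that LitR lowers reporter output in this strain, and a single-copy fusion avoids plasmid copy effects. Beta-galactosidase is stable and so averages over the culture's history, but that alone would not stop me using it as a rough guide.

The number, though, is being moved from one background to another. Deleting sypQ disables Syp polysaccharide production, which conveniently keeps cells dispersed for Miller assays. It also means that the measured cells cannot build the normal pellicle in which the promoters will be used. Matching the medium, temperature and static growth does not reproduce that structure.

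Does this matter for LitR in particular? It is the output of a quorum-sensing pathway, so its abundance depends on local signal concentration. Cells packed into a pellicle experience different density and oxygen from dispersed cells. Interrupting polysaccharide assembly may also disturb the envelope, and syp transcription is governed by membrane sensor kinases. Either route could change how much LitR contributes. The effect in cells with intact sypQ might be larger, smaller or nearly absent, and complementation within the deletion background cannot distinguish these possibilities.

I cannot predict the direction, but I think the risk is substantial when the whole next stage depends on matching a magnitude. A promoter built to give exactly twofold could test a change that wild-type cells never undergo on losing LitR.

I would therefore not specify a fold increase from these Miller units. I would first measure sypA operon RNA by RT-qPCR in wild-type and ΔlitR cells with sypQ intact, harvesting whole static cultures as pellicles form, which avoids relying on the optical density of clumps. I would order promoters around that ratio, using twofold only if that measurement agrees.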